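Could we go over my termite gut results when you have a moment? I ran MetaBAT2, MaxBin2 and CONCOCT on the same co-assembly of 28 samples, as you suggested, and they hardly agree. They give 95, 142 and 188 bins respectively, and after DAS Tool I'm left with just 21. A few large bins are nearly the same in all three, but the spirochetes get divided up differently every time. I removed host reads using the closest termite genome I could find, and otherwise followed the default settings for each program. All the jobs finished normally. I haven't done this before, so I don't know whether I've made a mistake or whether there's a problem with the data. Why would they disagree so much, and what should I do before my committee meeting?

This doesn't sound like a mistake. The likeliest explanation is that termite guts contain many closely related spirochetes, which assemble into short fragments with similar composition. Each program divides those differently, and the agreement on your large bins is reassuring. The defaults also differ: MetaBAT2 uses contigs from 2,500 bp, while the others start at 1,000 bp. DAS Tool then drops bins scoring below 0.5 on single-copy genes, so 21 survivors is plausible.

Before the meeting, I'd do the following:

1. Run CheckM2 on all four bin sets and GTDB-Tk on the promising bins. Compare how many are at least 50% complete and under 10% contaminated. Mostly incomplete bins suggest fragmentation or low depth, while duplicated markers from close relatives suggest merged species or strains.
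2. If many good bins vanished at the DAS Tool step, check that contig names match across its input tables, particularly that CONCOCT's cut-up contigs were merged back. Try a score threshold of 0.3 too, and check the quality of whatever it adds.
3. Confirm that each binner received separate coverage for all 28 samples, then rerun with a common 2,500 bp cutoff. Better agreement would implicate the short contigs. If the disputed contigs have only 1 to 2x or less in most samples, sampling noise may also be misleading all three programs. In that case, try merging similar samples into about ten coverage groups, or use MetaGen, which models sparse read counts directly but may still mix strains. Neither is sure to help, so compare CheckM2 scores before switching.
4. Classify the contigs in large bins with few bacterial markers. Host DNA can survive filtering against another species, and lower termites also carry gut protists. Remove eukaryotic contigs before rebinning.
5. If time allows, assemble one spirochete-rich sample or colony alone. Longer contigs and cleaner bins would suggest that co-assembly mixed the strains. In that case, assemble the rest that way and dereplicate with dRep.

The first two steps are enough for the meeting. Bring a plot of completeness against contamination, the taxonomy of your 21 bins, and the percentage of reads mapping to them. If the spirochetes remain unresolved, you can still analyse their genes as a group and propose long reads for a few samples.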